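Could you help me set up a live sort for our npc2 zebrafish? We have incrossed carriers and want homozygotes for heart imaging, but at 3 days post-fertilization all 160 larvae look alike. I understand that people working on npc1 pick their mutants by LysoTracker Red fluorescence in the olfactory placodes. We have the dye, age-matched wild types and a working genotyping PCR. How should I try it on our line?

Score how long the dye stays. Freshly stained npc1 nulls barely outshine their siblings, so immediate picking is unreliable, but their placodes remain bright for hours while normal ones fade.

Stain for one hour at 1 µM, rinse three times, and wait two hours in dye-free egg water in darkness. Select the persistently bright larvae once stained wild types have dimmed.

This may not carry over to npc2. First score a pilot after one, two and three hours of washout, then genotype bright and dim larvae to see which interval, if any, separates them.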